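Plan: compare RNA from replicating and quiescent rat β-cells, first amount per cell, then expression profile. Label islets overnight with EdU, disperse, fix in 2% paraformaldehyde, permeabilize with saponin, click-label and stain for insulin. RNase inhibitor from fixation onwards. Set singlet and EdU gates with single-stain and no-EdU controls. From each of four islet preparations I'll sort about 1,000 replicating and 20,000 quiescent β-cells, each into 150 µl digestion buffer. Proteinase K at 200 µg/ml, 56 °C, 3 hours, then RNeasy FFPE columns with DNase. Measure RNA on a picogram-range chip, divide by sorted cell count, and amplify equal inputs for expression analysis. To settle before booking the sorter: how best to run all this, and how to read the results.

If you ended up wrongly concluding that replicating cells contain less RNA, your gates could still look perfect, because none of those controls sees extraction. At roughly 10 pg per cell, you are loading 10 ng versus 200 ng, before fixation losses. Tubes and silica columns tend to lose proportionally more from small inputs. Losing just 3–5 ng would remove 30–50% of one sample and about 2% of the other. That is plausible without carrier, and could hide or reverse a real difference, which is probably under twofold. The small sample is also harder to quantify on the chip, so equal nominal amplification inputs may differ in complexity.

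Copper-catalysed click chemistry can also fragment RNA, and RNase inhibitor won't prevent that. Both populations share the reaction, so this mainly threatens overall quality. Keep it short, use a copper-protecting ligand, and check fragment sizes on spare cells before booking.

I would change the sort so that you compare 1,000 replicating cells with several 1,000-cell quiescent aliquots from each preparation, matching sorted volume and elution. Use low-binding tubes and add an equal RNA spike before digestion, measured by RT-qPCR, to track recovery. Avoid carrier RNA, which the chip would count. Keep a 20,000-cell sample only to check whether yield scales with cell number. Use the matched samples for both RNA per cell and profiling, with random-primed amplification suited to fragmented RNA. A deficit seen only against 20,000 cells indicates extraction loss, while a difference that survives matching can be read as biological.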